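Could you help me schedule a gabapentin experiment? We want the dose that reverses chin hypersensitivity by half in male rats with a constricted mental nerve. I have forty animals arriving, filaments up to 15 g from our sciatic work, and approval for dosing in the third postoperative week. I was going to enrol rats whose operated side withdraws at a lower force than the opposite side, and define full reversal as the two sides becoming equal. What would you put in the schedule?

Establish that there is a deficit to reverse before assigning doses. By week three, the opposite side's threshold may have about doubled with no change on the operated side. Your rule would enrol those rats, and equalising their sides would not demonstrate relief of hypersensitivity.

Before surgery, do the following.

1. Buy filaments to make a series of 1.6, 2, 4, 8, 15, 26, 33 and 40 g. You will keep the rats from exploring the probe by feeding them, and thresholds then average some 16–32 g. Stopping at 15 g would hide both baseline and recovery.
2. Reserve about 12 days to train uninterrupted, upright eating of biscuit from your hand. Snatching ends the offer. Allow for losing around one rat in twenty.
3. Get approval for overnight fasts, and standardise both fast and reward. Test in the home cage each test morning, feeding afterwards.
4. Record three baselines on each side. Apply 8 g first, square to the skin and clear of the midline, until it bows. Move lower after a sharp withdrawal and higher after none, treating curious sniffing as none. Take six responses around threshold.
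5. Convert with 10^(X + 0.20k), taking X as log10 of the last force and k from Dixon's table. Enter nonresponders as 40 g with a flag.

After surgery, continue as follows.

6. Leave out day one, then follow both sides alongside shams. Proceed only if the operated side drops below its own baseline by more than shams do.
7. For that side, calculate percent reversal as 100 × (postdose − predose)/(baseline − predose). Fit this against log dose, with vehicle controls.
8. Give shams the drug too and watch their eating, since sedation or altered appetite could distort readings.

Support for this assay comes from a single laboratory, so pilot it. If no deficit appears, consider cold instead: time grooming for a minute after an ethyl chloride swab in fed, resting rats. Test more often than weekly, because that sensitivity can be brief.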